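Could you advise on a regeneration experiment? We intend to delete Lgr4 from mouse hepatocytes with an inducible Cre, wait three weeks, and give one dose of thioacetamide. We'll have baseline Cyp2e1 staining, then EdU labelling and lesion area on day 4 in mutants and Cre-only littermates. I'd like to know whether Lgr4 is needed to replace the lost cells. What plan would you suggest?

Measure the starting injury first. Mutations affecting zonation can lessen chemical liver damage even when Cyp2e1 staining persists, so low EdU labelling could mean fewer cells needed replacing.

To find out for your model, pilot about three mice per genotype, plus vehicle-treated mutants. Compare ALT/AST on days 1 and 2 and necrosis on day 2. If mutants suffer less damage, try thioacetamide before induction and measure again. A persistent gap means later differences cannot be put down to regeneration alone. Run the EdU cohort on whichever schedule gives matching injury.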